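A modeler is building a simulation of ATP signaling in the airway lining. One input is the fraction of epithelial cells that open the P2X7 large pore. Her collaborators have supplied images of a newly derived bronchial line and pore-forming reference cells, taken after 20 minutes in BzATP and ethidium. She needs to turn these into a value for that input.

Using the ethidium-positive fraction is customary, but it also counts cells with restricted permeability. With roughly constant influx, signal above baseline is F = kt, so a cell crosses threshold T at t = T/k. Every cell with k above T/(20 minutes) scores identically, although onset times would separate them. Moreover, ethidium's k does not determine a larger dye's, which may be zero.

Therefore, record ethidium and TO-PRO-3 over time in both cultures, with and without a P2X7 antagonist, and compare onsets. Provided the reference admits both, estimate the input from the antagonist-sensitive TO-PRO-3-positive fraction.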